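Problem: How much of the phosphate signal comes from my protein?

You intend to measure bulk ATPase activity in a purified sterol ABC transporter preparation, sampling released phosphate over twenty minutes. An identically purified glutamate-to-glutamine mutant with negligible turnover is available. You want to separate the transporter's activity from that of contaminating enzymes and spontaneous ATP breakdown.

The usual control is the mutant, whose weakness is that it cannot be assumed to stay closed. In some settings, such a mutant reopens as quickly as wild type, which matters when you need a lasting closed reference. Here you are measuring phosphate, and your mutant has negligible turnover however often its domains separate. No dwell-time check is needed. Run both preparations at equal protein concentration in the same buffer, subtract the mutant's phosphate release rate from the wild type's, and report the difference as transporter activity.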